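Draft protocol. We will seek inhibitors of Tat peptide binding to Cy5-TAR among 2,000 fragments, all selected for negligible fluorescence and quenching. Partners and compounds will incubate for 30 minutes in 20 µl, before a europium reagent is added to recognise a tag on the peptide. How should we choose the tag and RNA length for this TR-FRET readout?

Comments. Optical interference is the customary worry, but the library selection addresses it. However, one tagged form will represent the native molecule throughout, and an appendage can bring associations of its own. In yeast, the blue tag mTagBFP2 sometimes makes internal proteins appear at the cell's rim, for unknown reasons.

Here the misleading association would be between peptide and RNA. Biotin-streptavidin on either partner gives bright, largely nonspecific Tat-TAR signal, which would conceal active fragments. Select for signal that vanishes when binding is prevented:

1. Begin with N-terminal FLAG peptide and 31-nucleotide Cy5-TAR at 50 nM each, plus 2.5 nM europium anti-FLAG. Full-length TAR is brighter but less specific.
2. Substitute bulge-deleted RNA, then arginine-substituted peptide. Each should approach the no-peptide background.
3. Require competition from unlabelled wild-type partners, and none from mutants.
4. Optimise brightness only after these tests pass.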